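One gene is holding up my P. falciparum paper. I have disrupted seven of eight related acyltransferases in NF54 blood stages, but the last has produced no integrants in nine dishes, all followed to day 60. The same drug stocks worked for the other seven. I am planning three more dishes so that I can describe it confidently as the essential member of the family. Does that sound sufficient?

Build a conditional knockout, and report the gene as "Undetermined (no integrants recovered)" meanwhile. More dishes would inherit any flaw in your construct or locus. Around a sixth of dispensable genes may resist this approach, so one failure among eight is unsurprising. That proportion is tentative, and known dispensable targets would let you check it.

Excise the catalytic region with DiCre, verify by PCR and protein loss where detectable, and monitor about four cycles beside mock-treated parasites. Write "Essential" only if proliferation ceases, and "Dispensable in vitro" if it continues.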